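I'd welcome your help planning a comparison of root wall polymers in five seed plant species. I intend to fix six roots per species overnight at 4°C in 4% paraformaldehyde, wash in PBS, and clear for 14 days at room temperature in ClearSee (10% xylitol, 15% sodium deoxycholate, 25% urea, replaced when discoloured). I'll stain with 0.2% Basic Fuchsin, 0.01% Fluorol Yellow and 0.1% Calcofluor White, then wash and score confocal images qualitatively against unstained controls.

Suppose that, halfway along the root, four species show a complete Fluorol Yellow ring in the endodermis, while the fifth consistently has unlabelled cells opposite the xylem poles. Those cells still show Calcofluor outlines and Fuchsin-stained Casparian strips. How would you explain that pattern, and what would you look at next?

We can start with the suberin itself, which endodermal cells lay down as a lamella inside the primary wall, usually after building their lignified Casparian strips. Cells facing the phloem commonly do this first, while those facing the xylem may lag or remain unsuberised. A living root can therefore have exactly these gaps.

Now we fix and clear it. Could two weeks in deoxycholate and urea remove the suberin? It could extract soluble lipids, but suberin is a cross-linked polyester and should largely stay put under these conditions. To create our pattern, extraction would have to strip only the xylem-facing cells, consistently and in just one species. That is unlikely.

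Next the dye has to reach the wall, stay there and send light back to us. Poor penetration, washout or shadowing could all leave dark patches, but we would expect these to follow depth, tissue damage or mounting orientation. Our gaps follow the xylem poles. The same cells also show Calcofluor and Fuchsin, so they are present, accessible to those dyes and optically visible, while their neighbours show that Fluorol Yellow works in this species.

Finally we score at the halfway point, which need not represent the same developmental age in each species. This could well affect whether we see a closed ring, so it limits any claim that the other four never have gaps.

The likeliest explanation is that these are passage cells, endodermal cells with a Casparian strip but no detectable suberin lamella, thought to preserve a route for uptake towards the xylem. Next we should examine positions from tip to base in all five species, using cross-sections to count unlabelled cells against xylem poles. If the gaps close in older tissue, suberisation is simply delayed there. If they remain, the fifth species retains persistent passage cells. Younger regions of the other four may show similar gaps.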